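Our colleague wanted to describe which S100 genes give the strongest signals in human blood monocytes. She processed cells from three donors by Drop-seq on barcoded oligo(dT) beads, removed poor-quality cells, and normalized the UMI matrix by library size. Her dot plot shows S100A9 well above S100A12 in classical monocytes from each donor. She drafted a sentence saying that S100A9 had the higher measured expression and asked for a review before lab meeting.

The analysis suits the question. For a comparison between genes, it is worth establishing how each count was generated. In probe-based assays such as 10x Flex, a gene's total is the sum of several probe pairs, and one pair can account for almost all of it. Genes can then differ in apparent expression because they have different numbers of effective probes. With such data, a reviewer would ask to see the per-probe means and might suggest averaging only the productive probes.

Her libraries came from oligo(dT) beads, which capture transcripts by their poly(A) tails. No gene-specific probes contributed to these totals, so that source of imbalance is absent. The normalized gene matrix is the right input, and no additional filtering or averaging is called for.

She can present the dot plot as it stands. The ordering holds in each donor, and her phrase "higher measured expression" appropriately avoids claiming absolute numbers of transcripts. The sentence can go into the lab meeting slides unchanged.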